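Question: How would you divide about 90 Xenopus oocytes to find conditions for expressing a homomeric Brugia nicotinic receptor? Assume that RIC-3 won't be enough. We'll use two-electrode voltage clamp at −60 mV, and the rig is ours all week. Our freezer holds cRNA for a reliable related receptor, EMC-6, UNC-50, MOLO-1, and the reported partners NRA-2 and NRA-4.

Best answer: With limited material and several candidates, you'll be tempted to put them all in one tube. But testing things as a group only works if a good member still shows up in company. When all of them act on the same machinery, they can get in each other's way.

Your candidates would all be overproduced in a cell that is trying to assemble one channel. Helpers that work separately can give little or no current together, probably because assembly goes wrong, though RNA overload hasn't been excluded. You would write off the whole freezer box, when a failed pool rules out none of it.

So give each candidate its own group, and split up NRA-2 and NRA-4 despite their reputation. Inject five groups of 18: your reliable control, receptor plus RIC-3, and that baseline with NRA-2, with NRA-4, or with EMC-6. The other two can wait. Use 12.5 ng per cRNA in 50 nL. On day three, test 12 to 15 from every group with 100 µM acetylcholine, looking for variable currents of tens of nanoamperes. Repeat the best group in a fresh batch. Only then try another helper on top, and drop it unless the current improves.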